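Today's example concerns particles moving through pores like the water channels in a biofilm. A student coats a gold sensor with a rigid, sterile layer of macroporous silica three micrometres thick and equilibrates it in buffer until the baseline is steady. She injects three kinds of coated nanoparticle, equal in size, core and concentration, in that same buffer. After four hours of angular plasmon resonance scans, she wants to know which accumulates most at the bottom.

Ordinarily we rank by the rise in resonance angle, and the flaw is that the film itself may change. A living biofilm can loosen and lower the angle for hours despite penetration, which makes minimum reflectivity the better early guide there. But look at her layer. It is rigid silica, so it cannot loosen and mask the arriving particles. She can go ahead as usual: subtract the starting angle and the shift in a buffer-only run, then compare replicates. The largest rise indicates the most accumulation near the gold.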